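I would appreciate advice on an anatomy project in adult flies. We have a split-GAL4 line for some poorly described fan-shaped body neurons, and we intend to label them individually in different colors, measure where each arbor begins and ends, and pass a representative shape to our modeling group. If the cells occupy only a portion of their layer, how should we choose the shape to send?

Send both a partial and a full-width version until a source other than your line reproduces the partial one. Ask the modelers to rely only on results that hold for both.

Choosing the brightest, most typical cell seems sensible, but a typical cell carries any distortion typical of its line. Partial fan-shaped body arbors occur in at least one split-GAL4 line, and reports indicate that the same cell types are not cut short in others. You could end up simulating a gap where the real neuron has branches. Here is how to decide between the versions.

1. Record the shape as provisional. Refer to a putative type, and list the line and the number of cells behind it.

2. See whether your line also labels types known to cross their whole layer. Archived images may be enough. Divide each single cell's arbor width by the width of its layer, then make the same measurement for those types in an unrelated line. Hold the reporter constant and include several brains from each. If your line gives smaller fractions, regard your target's width as possibly too low. If the reference cells span the layer, the line as a whole is probably sound, but your target remains unconfirmed. Without reference types, move straight on.

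3. Find a recognizable example of your cell under another driver. This deserves most of your effort. Ideally, keep the reporter and replace both hemidrivers, since a shared half could bring the same problem with it. If no driver is available, turn to an electron microscopy reconstruction, which gives you one animal's shape and little sense of the natural range.

Some cells, including columnar neurons, are normally partial, so be ready for either answer. If the independent example stops short in the same way, tell the modelers to adopt partial innervation. If it crosses the layer, keep the full-width model and withhold the claim of a new partial type.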